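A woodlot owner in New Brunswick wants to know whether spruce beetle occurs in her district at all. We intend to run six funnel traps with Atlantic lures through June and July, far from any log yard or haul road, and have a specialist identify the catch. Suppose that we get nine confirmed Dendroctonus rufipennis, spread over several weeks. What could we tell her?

A small count from an off-the-shelf attractant often needs caution, because a blend unlike the residents' own signal may leave most of them uncaught. That probably applies to your lure. In New Brunswick, the locally matched mixture of MCOL, seudenol and spruce terpenes, without frontalin, takes several times as many.

For this to mislead you, however, the conclusion would have to rest on the size of the catch or on an empty trap. She is asking only about occurrence. A weak lure can miss beetles, but it cannot create nine correctly identified ones, and catching ninety would give the same answer.

You could tell her that spruce beetle is present in the district. Use the Atlantic lures as planned, and keep labelled vouchers with your report.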